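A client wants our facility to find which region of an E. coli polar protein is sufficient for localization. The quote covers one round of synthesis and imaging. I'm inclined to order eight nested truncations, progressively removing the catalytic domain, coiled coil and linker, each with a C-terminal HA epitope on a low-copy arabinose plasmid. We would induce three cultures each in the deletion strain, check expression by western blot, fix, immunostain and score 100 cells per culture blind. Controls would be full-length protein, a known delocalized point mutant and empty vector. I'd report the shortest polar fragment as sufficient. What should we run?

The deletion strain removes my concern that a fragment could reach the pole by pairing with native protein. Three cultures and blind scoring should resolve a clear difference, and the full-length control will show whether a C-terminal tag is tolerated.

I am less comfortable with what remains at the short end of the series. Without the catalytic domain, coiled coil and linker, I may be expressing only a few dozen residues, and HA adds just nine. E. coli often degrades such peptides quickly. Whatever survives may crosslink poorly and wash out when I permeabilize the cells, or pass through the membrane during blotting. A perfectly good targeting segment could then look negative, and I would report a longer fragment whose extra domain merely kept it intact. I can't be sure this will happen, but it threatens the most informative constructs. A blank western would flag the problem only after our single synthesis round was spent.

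Would losing those constructs make my report false, though? The client wants a sufficient region, and that claim rests on a fragment that does reach the pole. A missing peptide would leave the boundary wider than it might be, but the longer fragment would still be sufficient. That does not justify redesigning every construct.

What could undermine a positive result is help from something I have added. HA is only nine residues and is not expected to pair fragments in place of the coiled coil. The antibodies arrive after fixation, when the protein's position is already set. A polar fragment would therefore have got there through its own sequence, although it might still self-associate.

I will order the eight HA truncations and run the controls, blots, staining and blind scoring as planned. I will list any undetectable construct as uninformative and check phase contrast for refractile aggregates. The shortest fragment that reproduces the full-length pattern will be reported as sufficient.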